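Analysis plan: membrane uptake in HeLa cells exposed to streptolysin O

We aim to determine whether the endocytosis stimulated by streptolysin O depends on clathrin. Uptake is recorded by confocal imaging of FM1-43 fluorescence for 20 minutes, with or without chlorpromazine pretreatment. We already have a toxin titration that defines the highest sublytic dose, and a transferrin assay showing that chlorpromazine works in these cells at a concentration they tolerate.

Neither preliminary test exposes cells to both agents, which may cause damage together despite being tolerated separately. Added injury could raise fluorescence through dye leakage or repair-associated uptake and conceal real inhibition. Evidence for this interaction is limited to pneumolysin in glia, and its mechanism is unproven, so we will test for it directly.

1. We will use the highest sublytic dose and one half, one quarter and one eighth of it. Each dose will have parallel vehicle, chlorpromazine, toxin and combination wells.

2. In every group, we will divide propidium iodide-positive cells by total cells during the 20-minute window, using sister wells to avoid spectral overlap.

3. A dose will qualify only if toxin measurably stimulates uptake, permeabilization stays below about 5%, and chlorpromazine adds no damage. This is the deciding criterion for all later analysis. If the drug sensitizes cells, we will lower the toxin dose and compare at matched cytotoxicity. If no dose qualifies, we will replace the drug.

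4. From fluorescence F, we will calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. Toxin will be referenced to vehicle, and the combination to chlorpromazine alone. Areas under R(t) will be compared within each experiment.

5. We will reconfirm drug activity with transferrin, then test dynasore and potassium depletion under the same damage criteria.

Doses at which inhibition vanishes as damage rises will be reported as uninformative about the route. Reduced uptake at qualifying doses will be described as compatible with clathrin involvement, without proving it. We will infer independence only if several validated perturbations fail across doses in intact cells. All conclusions will concern bulk membrane, since entry of the toxin itself needs a separate assay.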